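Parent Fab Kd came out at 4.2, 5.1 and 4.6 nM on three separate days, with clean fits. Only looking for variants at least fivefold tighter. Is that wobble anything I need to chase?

No, that's very good reproducibility. Your values average 4.6 nM with a CV of about 10%, and the highest is only 1.2 times the lowest. A fivefold improvement would be about 0.9 nM or tighter, far outside that scatter, so go ahead with the variants.

A few habits will keep the comparison reliable as the binding gets tighter:

- Include the parent in every run and report fold improvement against that day's value. I'd investigate only if it moved about twofold or drifted steadily.
- If you're using SPR or BLI, allow enough dissociation time to see at least a 5 to 10% signal drop. An off rate of 0.0001 per second needs roughly 10 to 20 minutes, with a buffer reference to correct for drift.
- Extend the concentration series downward for the tight ones, for example threefold steps from 30 nM to about 0.1 nM.

Screen each variant once, then repeat anything that looks threefold better or more, so you don't lose a borderline hit. Confirm the finalists with a fresh prep, since an error in Fab concentration can shift the apparent Kd while the fits still look clean.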